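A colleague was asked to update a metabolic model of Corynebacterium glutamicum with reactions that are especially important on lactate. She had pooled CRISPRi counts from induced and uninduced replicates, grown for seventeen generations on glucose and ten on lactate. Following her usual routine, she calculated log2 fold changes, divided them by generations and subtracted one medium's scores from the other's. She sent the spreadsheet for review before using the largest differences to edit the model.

The edits should wait, because the division assumes that depletion continues steadily. A guide that levels off at the same depth on both substrates would appear 1.7 times as harmful on lactate, and the model would inherit a fictitious requirement.

She should plot the undivided glucose values against the lactate values. Her scaling stands only if the smoothed trend is straight with slope 1.7.

Otherwise, she should return to counts per million, filter out low-coverage guides, and average each substrate's uninduced replicates as b. Each induced value x, after m generations, implies n = m + log2((x + 0.5)/b) strain doublings. Running limma's cyclic LOESS on one matrix of all induced samples produces n*. Then b × 2^(n* − m), brought back to each sample's read total and rounded, replaces the induced counts.

Model edits should rest on the interaction in DESeq2's ~ substrate * exposure, tested against an effect threshold. If replotting gives a slope near one, exposure should simply mark induction. If it gives 1.7, exposure should count induced generations.

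The adjustment is not well validated and can flatten real global differences. Any growth rates entered into the model must come from individual mutants.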